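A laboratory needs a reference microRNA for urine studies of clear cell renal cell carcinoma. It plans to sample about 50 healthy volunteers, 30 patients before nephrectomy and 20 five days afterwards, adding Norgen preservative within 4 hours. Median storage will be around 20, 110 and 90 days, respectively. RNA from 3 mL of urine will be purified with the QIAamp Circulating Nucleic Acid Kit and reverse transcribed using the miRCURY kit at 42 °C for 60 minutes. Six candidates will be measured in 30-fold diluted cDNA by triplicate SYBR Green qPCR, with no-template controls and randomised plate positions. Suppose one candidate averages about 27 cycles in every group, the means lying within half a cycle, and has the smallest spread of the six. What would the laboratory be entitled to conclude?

I first ask whether 27 cycles is a credible signal. In 30-fold diluted cDNA, it is comfortably within the usual working range. With clean no-template controls and a single appropriate melt peak, a constant background is an unlikely explanation for the stability.

Next I wonder whether extraction or reverse transcription could differ between groups, since postoperative urine may contain more blood, protein or drugs. Without a spike-in, recovery isn't measured separately. But to hide a real twofold difference in abundance, efficiency would have to shift by about a cycle in the opposite direction, leaving all three means aligned without much widening the spread. That is possible, but it needs a coincidence. Column purification removes most inhibitors, and dilution further protects the PCR, although it cannot repair poor reverse transcription. A shared efficiency shift is also what a reference is meant to correct.

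Storage gives me a similar pause, because the healthy samples are stored for much less time. However, preservative is added promptly, and urinary microRNAs protected by proteins or vesicles should keep well over these months. Substantial decay should make the patient samples read later, unless they happened to start higher by just the right amount. The matching means give me no reason to suspect that.

I think the laboratory can conclude that this candidate is the most stable of the six as measured, and is a reasonable reference for comparing healthy, preoperative and five-day postoperative urine with this workflow. Its group means differ by no more than about 1.4-fold, so target changes that small would need caution. The conclusion applies to these populations and methods, and does not establish identical secretion rates or suitability with other kits or diseases.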